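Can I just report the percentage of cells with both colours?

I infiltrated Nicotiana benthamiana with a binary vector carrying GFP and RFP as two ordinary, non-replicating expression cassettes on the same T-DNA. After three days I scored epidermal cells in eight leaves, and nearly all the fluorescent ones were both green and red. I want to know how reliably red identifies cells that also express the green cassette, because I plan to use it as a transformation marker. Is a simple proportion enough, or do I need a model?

Counts like yours arise when T-DNA enters a nucleus and its two cassettes are transcribed directly. A cell shows both colours if both cassettes arrive intact and are expressed above your detection threshold.

A model becomes necessary when each colour depends on its own replicon starting replication, and you want to infer how many genomes started. In that setting, one colour can supply far fewer founders despite sharing a plasmid with the other. Converting the double-positive fraction on a 50:50 assumption then underestimates founder number, so the colour share has to be estimated too.

Your cassettes are non-replicating, so there is no founding step to be skewed. Co-expression is the thing you want, and you have observed it directly. A simple proportion is right.

Divide the number of double-positive cells by the number of all red-positive cells. Show the value for each leaf, and bootstrap whole leaves for an interval, or whole plants if several leaves came from each. Set your thresholds using uninfiltrated tissue and single-colour controls, as usual.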